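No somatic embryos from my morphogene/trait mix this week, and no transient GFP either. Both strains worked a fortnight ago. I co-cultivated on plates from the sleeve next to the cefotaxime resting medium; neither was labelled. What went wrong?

Most likely you co-cultivated on cefotaxime plates, which would stop the Agrobacterium before it transferred much T-DNA. That explains losing both GFP and embryos at once, and two strains that worked a fortnight ago are unlikely to fail together.

To check, streak either strain on a leftover plate from that sleeve and on known antibiotic-free medium, then leave them at 28°C for two or three days. Growth only on the control all but confirms it. A lack of the usual bacterial haze around the explants is another clue.

If both plates grow, suspect something else the strains shared, starting with omitted or old acetosyringone, then a warm incubator or poor explants. If neither grows, go back to your glycerol stocks.

I wouldn't wait for the result before repeating. Pour fresh co-cultivation medium, adding 100 to 200 µM acetosyringone once it has cooled, and infect new explants with freshly grown cultures. Keep them at about 21 to 23°C and look for GFP after three days. If the old explants are precious and still healthy, you can reinfect them, but expect a weaker response.

Discard the remaining unlabelled plates after the test, and give each medium its own marker stripe down the side of the stack, so plates stay identifiable out of the sleeve.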